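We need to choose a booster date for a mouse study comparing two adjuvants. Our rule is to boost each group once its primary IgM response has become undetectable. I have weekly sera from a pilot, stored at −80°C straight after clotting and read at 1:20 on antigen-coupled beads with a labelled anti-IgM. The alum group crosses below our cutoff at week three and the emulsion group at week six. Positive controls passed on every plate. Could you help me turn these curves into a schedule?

Ordinarily you would schedule from the cutoff crossings, but in untreated serum those can come too early. Active complement can reduce bead signals roughly two- to tenfold, erasing weak tails while strong controls still pass. You could boost during an ongoing response, and extra dilution is unlikely to reveal scarce IgM.

Establish the crossings first. Split early, peak, late and naive sera, and heat one half once at 56°C for 30 minutes before diluting. Run both halves together in twofold steps from 1:20 to 1:160. Interference is likely if heated-to-unheated fluorescence ratios clearly exceed those of naive sera. This check matters because heating has not helped in every laboratory.

If separation improves, rerun the whole pilot heated at the best dilution, probably 1:20. Recalculate the cutoff as the mean plus three standard deviations of about 25 identically heated negatives, since background can rise. Confirm that antigen-free beads stay low. Then schedule each boost from the first week at which IgM stays below the new cutoff.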